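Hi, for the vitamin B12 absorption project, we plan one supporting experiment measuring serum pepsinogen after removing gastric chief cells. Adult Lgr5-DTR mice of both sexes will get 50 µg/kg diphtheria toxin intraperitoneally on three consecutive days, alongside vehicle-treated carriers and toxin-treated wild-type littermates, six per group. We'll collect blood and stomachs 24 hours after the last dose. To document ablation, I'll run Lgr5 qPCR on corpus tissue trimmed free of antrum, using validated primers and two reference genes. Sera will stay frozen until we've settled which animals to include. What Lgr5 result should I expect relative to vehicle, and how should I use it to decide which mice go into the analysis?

The starting prediction is that toxin kills cells expressing the receptor from the Lgr5 locus, so corpus Lgr5 mRNA should fall relative to vehicle-treated carriers. Those carriers are the right comparator, because the usual knock-in disrupts one Lgr5 allele. Toxin-treated wild types cover nonspecific toxicity, trimming removes the antral signal, and validated primers with two reference genes make a technical artefact unlikely.

The next step is to ask whether the size of that fall measures chief cell loss. Lgr5 is expressed in only a subset of chief cells, so its transcript could almost disappear while many pepsinogen-producing cells remain. It is also a Wnt-responsive gene whose expression per cell can change during repair. Collection comes about 72 hours after the first dose, leaving time for surviving or replacement cells to increase expression. Repeated dosing should kill many of those cells, but the final 24 hours allow some rebound. A successfully injured corpus could therefore show a modest fall, no change or even a rise, although labs report mixed results on this compensation. How much rebound occurs on this schedule is uncertain, so no defensible cutoff follows from the design.

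An inclusion threshold could consequently discard well-ablated mice with vigorous repair while retaining mice with plenty of chief cells. Because injury and repair can themselves affect serum pepsinogen, including through leakage from dying cells, that selection would be related to the outcome. With six animals per group, removing even one or two could change the conclusion. Keeping the sera frozen prevents selection on the pepsinogen values, but does not remove this bias.

A lower group mean is thus the likeliest Lgr5 result, but it is too unreliable a measure of ablation to decide inclusion. All correctly genotyped and dosed mice should enter the analysis. Ablation should be documented by fixing a consistently located corpus strip from each stomach and counting chief cells blind after pepsinogen C or intrinsic factor staining, with the qPCR reported as supporting information.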